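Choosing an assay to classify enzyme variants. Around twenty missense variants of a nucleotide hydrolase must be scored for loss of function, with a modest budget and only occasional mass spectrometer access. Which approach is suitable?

I would use a malachite green phosphate assay on small-scale purified proteins, saving the mass spectrometer for confirming a few results. It is cheap, runs in 96-well plates and needs only an absorbance reader.

1. Match the detection to the reaction. Released phosphate can be read directly, whereas pyrophosphate needs inorganic pyrophosphatase, and triphosphate needs a suitable polyphosphatase. Check that doubling the coupling enzyme leaves the rate unchanged.
2. Express His-tagged variants in parallel in 10 to 50 mL E. coli cultures and purify on nickel spin columns, using phosphate-free buffers. Include wild type, a known catalytic mutant and an empty-vector preparation to reveal contaminating phosphatases.
3. Establish conditions with wild type. A reasonable start is 50 mM HEPES at pH 7.5, 100 mM NaCl and 5 mM magnesium chloride, plus any required activator. Use substrate near Km and keep conversion below about 10 to 15%.
4. Assay two independent preparations in triplicate, reading at about 630 nm against phosphate standards. Include no-enzyme blanks and keep development time constant, because the acidic reagent slowly hydrolyses nucleotides.
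5. Set categories beforehand, for example below 10% of wild-type specific activity for loss of function and 10 to 50% for partial loss. Retest apparent nulls with tenfold more enzyme, and record insoluble variants separately.

A continuous assay such as MESG with purine nucleoside phosphorylase is better if you need kinetic constants. HPLC with UV detection is preferable if the reaction cannot easily be coupled to phosphate release, and is manageable for twenty variants. If the protein will not fold in bacteria, or you need evidence of function in cells, use complementation in a knockout line with a western blot for abundance.

Before starting, test your substrate stock for free phosphate, a common cause of unusably high blanks.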